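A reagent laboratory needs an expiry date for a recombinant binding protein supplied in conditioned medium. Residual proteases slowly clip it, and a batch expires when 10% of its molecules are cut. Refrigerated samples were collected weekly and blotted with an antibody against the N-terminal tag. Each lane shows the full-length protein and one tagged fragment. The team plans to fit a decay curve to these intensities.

Assume first-order clipping, initially intact material and a stable fragment. The cut fraction is then f = 1 − exp(−kt), and expiry falls at −ln(0.9)/k.

However, each band reports molecules multiplied by a response per molecule, and an identical tag does not guarantee identical responses. If q is the fragment's response divided by the parent's, its share of signal is

s = qf/(1 − f + qf).

Rearranging gives

f = s/[s + q(1 − s)].

Early on, s is approximately qf. A fragment responding half as strongly would thus roughly double the apparent shelf life, even with a convincing fit.

Support for such bias is narrow and supplies no typical q, so measure it independently of the antibody. Partly digest purified protein, verify the matching fragment by mass spectrometry, and compare equal loads by blot and Coomassie within their linear ranges. For each form, calculate r = WM/C from blot intensity W, sequence mass M and stain intensity C. Then q is approximately r(fragment)/r(parent). Confirm it in denatured medium and on a separate digest, convert every s to f, and only then fit k.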